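A microscopist who sees a voltage sensor neatly outlining a cell naturally assumes that all its light comes from the surface. Yet at the second wavelength used for the measurement, internal compartments glow, probably because they are acidic. Their light skews the voltage estimate, and sensor-free cells cannot correct it. The right molecule in another location can be a background of its own.

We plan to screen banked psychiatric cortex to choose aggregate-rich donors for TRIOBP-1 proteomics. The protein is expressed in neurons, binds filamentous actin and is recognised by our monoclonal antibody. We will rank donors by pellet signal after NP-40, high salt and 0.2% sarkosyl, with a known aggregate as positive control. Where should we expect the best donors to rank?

Here too, one molecule occupies two places that the readout merges, which exaggerates the pool of interest. Aggregates correspond to surface sensor, and filament-bound protein probably supplies the internal glow. The best donors could therefore rank low and be discarded, while the positive control works perfectly.

Gently washed pellets may be dominated by functional TRIOBP-1. The sparse evidence indicates that their signal can be halved in groups with more frequent aggregates. A microscopist can exclude unwanted pixels, but we must wash the unwanted pool away.

1. Lyse pilot tissue cold in 0.5% Triton, then wash twice in 1.6 M sucrose with Triton, pelleting washes at 130,000 × g.
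2. Incubate for 16 hours in 1 M NaCl with DNase, rinse, and wash twice in 0.5% sarkosyl.
3. Adjust until actin disappears while the known aggregate survives.
4. Choose donors by their TRIOBP-1 band in that fraction.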